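Dear student,

A test that needs two things to happen cannot tell you which one failed. Staining for the copper transporter ATP7A, for example, needs the protein to be both present and concentrated in the Golgi. A variant scattered through the cell can be declared destroyed although a blot shows normal amounts. Now consider your plan.

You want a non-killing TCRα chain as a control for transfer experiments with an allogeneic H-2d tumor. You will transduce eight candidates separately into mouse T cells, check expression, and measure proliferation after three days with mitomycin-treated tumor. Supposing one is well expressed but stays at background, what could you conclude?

You could conclude only that it drives no detectable division there. Division, like gathering in the Golgi, is an additional requirement, and probably depends on costimulation that tumors seldom supply well. Roughly half of killer chains can fail this test, so your control might attack the tumor.

Screen all eight against H-2d splenocytes alongside the tumor, using 300,000 mitomycin-treated splenocytes per 100,000 responders and responder-strain controls. Treat a pass in either assay as marking a possible killer. Then let killing decide, even for double negatives: incubate with untreated fluorescent tumor at 2:1 for 24 hours, add propidium iodide, and choose a chain that kills no more than vector-only cells do.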